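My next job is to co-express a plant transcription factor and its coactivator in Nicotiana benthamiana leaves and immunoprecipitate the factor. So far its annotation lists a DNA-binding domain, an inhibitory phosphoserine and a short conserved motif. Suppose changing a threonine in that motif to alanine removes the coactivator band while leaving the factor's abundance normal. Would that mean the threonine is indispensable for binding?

That alone wouldn't show it. Increased inhibitory phosphorylation at least partly explains why overexpressed human GEF-H1 S399A loses IKKε in HEK293T cells, where removing the inhibitory site restores binding. For a plant threonine, that's a possibility to test.

I'll precipitate wild type, my mutant, an inhibitory-serine alanine mutant and the double side by side, measuring coactivator and inhibitory-site phosphorylation relative to bait. Wild type is the reference for singles, and the inhibitory-site mutant for the double. Even if binding only partly recovers, I'll drop “indispensable” and write “may contribute.”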